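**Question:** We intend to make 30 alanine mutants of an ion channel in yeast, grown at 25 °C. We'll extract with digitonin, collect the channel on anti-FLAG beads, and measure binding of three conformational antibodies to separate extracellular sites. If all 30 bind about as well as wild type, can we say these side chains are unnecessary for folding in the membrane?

**Best answer:** You would be inferring a molecule's condition in place from the portion you can recover. Recovery may select certain molecules or change how they meet a probe, so defects can go unseen.

In your case, digitonin and beads stand between the membrane and the measurement. Glycoprotein mutants captured from lysates on lectin can look folded yet fail the same antibodies in cells. With the cause unknown, I can only suspect that your channel might look similarly over-tolerant.

Binding in an extract won't establish tolerance without confirmation in membranes. Stain fixed, permeabilized spheroplasts for all 30, after checking that wild type gives over five times background with titrated antibodies. Use FLAG to exclude poor expressers, and flag mutants with all three antibodies below 50% in either assay. This should reveal any dependence on format. Until then, claim only retained binding after extraction and capture.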